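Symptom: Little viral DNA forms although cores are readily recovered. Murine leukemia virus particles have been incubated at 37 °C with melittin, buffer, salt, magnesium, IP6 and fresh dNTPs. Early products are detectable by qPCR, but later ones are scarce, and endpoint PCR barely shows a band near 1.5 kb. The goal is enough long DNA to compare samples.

The likely cause is a lack of millimolar ribonucleotides, which this reaction needs alongside IP6 and dNTPs. Add neutralized ATP or CTP to 6.7 mM final, hold IP6 at 40–80 µM, and incubate for 10 hours. Do not substitute GTP, UTP or more IP6. They stabilize cores without bringing back full activity, so judge the repair by DNA yield rather than core recovery. Run an unsupplemented reaction alongside, because the requirement is known from one buffer system and may shift with higher dNTPs or different free magnesium.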